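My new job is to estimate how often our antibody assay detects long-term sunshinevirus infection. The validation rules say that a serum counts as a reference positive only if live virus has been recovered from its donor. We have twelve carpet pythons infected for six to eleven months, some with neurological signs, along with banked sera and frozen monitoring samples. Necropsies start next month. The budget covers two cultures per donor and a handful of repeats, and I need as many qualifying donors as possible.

The usual approach would be to culture the diseased organ, here the brain, but in persistent sunshinevirus infection lesions are a poor guide to recoverable virus. Brain and lung could leave me with almost no qualifying donors and no useful sensitivity estimate. Immune-mediated damage might explain the brain's poor yield, though that is untested.

These snakes shed for months, which gives me many chances to catch a good specimen. I'll start weekly combined oral-cloacal swabs in buffered saline now, freeze an aliquot each time, and pull the older swabs from the bank.

The choice that matters most is which swab to culture. I'll quantify them all by qPCR and pick each donor's peak. Early dates must be included, since loads move up and down and are usually lower beyond seven months or so. There is no known load that guarantees growth.

Cloacal microbes are manageable. I'll vortex the fluid, clarify it, filter it through 0.45 µm and inoculate viper heart cells in medium with antibacterial and antifungal drugs. Each donor's second culture will be a clarified homogenate of liver and kidney combined. I'll fix brain and lung for sections and freeze leftover fluid and tissue.

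I'll passage about every seven days, watch for syncytia and require qPCR confirmation in the supernatant. Material from uninfected pythons will go through the same process. Donors negative in both cultures get a repeat from another high-load swab.

For the validation, I'll pair each isolate with serum drawn near its collection date, checking that this was already months into infection. Sensitivity is then the number of those donors that test antibody-positive divided by the number confirmed. Culture failures cannot become reference negatives.

This specimen ranking has only a small evidence base, so I'll log recovery by sample type. I should also state that my panel may favour heavy shedders.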